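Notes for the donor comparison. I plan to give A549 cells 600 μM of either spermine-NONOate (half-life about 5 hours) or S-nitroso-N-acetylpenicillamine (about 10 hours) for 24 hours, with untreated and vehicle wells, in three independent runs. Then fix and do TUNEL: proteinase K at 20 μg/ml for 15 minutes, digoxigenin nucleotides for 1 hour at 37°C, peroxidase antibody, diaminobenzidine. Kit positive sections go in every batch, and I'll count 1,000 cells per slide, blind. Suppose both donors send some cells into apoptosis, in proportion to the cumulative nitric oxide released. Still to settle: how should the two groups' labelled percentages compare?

Equal donor concentrations do not give equal nitric oxide doses. Both the fraction decomposed and the yield per molecule count: spermine-NONOate nominally releases two NO molecules, while SNAP releases one.

Using the stated half-lives, 24 hours is 4.8 half-lives for spermine-NONOate, so about 96% decomposes. That gives 600 × 0.96 × 2, or roughly 1,160 μM cumulative NO. SNAP goes through 2.4 half-lives, so about 81% decomposes, giving roughly 490 μM. These are totals released, with standing concentrations far lower. The ratio is about 2.4.

TUNEL detects DNA fragmentation, so cells that have only just entered apoptosis will be unlabelled at fixation. Could that lag upset the comparison? Both groups share it, and both donors deliver most of their NO early. If only NO released in the first 18 hours had time to produce labelling, the ratio would be about 2.6. With a cutoff at 12 hours, it would be about 2.9. The lag lowers both counts and slightly widens the gap, but leaves the order and approximate size intact, so the 24-hour harvest can stay.

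Proportionality applies to the donor-induced increase, so I will subtract the matching vehicle percentage within each run. For illustration, a 2% background and 7% labelling with SNAP would predict about 14% with spermine-NONOate.

**Spermine-NONOate should give the higher labelled percentage, with roughly two and a half times SNAP's increase over vehicle.**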